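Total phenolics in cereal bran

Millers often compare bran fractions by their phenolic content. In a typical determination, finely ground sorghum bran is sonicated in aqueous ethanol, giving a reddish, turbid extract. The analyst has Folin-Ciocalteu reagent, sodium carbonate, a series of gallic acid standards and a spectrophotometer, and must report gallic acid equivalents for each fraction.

Develop the colour before removing the fine solids. Particles scatter light and must be gone by the time of reading, but compounds associated with them can probably react while they are present. Clearing the extract beforehand forfeits that contribution, whether a membrane or a centrifuge is used.

Resuspend the extract whenever it is pipetted, and carry a turbid aliquot through the whole reaction. Filter through 0.22 μm Nylon 66 and read at once at 760 nm, keeping reaction times equal. Handle standards and blanks alike, and check that filtering does not remove colour from reacted standards. The extract concentration is dilution factor × (blank-corrected absorbance − intercept) / slope.

Early clarification can cost a cloudy juice around a quarter of its response, but that figure may not carry over to bran. Measure the shortfall on split extracts as 100 × (1 − result clarified before / result clarified after). Clearing first is acceptable if this is negligible or only dissolved compounds are wanted. Any extra signal may include reductants other than phenolics.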